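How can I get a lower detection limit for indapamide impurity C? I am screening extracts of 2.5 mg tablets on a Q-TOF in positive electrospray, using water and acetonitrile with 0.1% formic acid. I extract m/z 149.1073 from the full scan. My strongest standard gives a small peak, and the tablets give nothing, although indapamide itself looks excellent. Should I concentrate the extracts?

Best answer: First re-extract your existing files at m/z 147.0917 ±0.003. Impurity C is an easily oxidised N-aminoindoline and can show up mostly as [M+H−2H]⁺, which your present window excludes. Keep 149.1073 as weak supporting evidence. This behaviour is not established across instruments, so see which ion works better with a fresh standard spiked into tablet extract.

If a peak appears, match its retention time to that standard before naming it. Protonated 2-methylindol-1-amine, the oxidation product, has exactly the same formula, and no amount of resolving power will distinguish them.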